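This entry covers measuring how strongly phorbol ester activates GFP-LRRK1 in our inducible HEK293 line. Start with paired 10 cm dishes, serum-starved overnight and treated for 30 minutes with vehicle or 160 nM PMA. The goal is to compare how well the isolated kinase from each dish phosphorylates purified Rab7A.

1. Lyse on ice in 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose and **0.3% CHAPS**, with phosphatase and EDTA-free protease inhibitors. CHAPS, or costlier 1% digitonin, keeps activity nearer recombinant levels. Ordinary 1% Triton X-100 recovers just as much LRRK1, but with low activity.
2. Clarify, then bind 1 mg of lysate to 10 µL of nanobody beads for two hours, keeping it cold to protect the enzyme.
3. Wash twice in HEPES with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer. Exclude Triton to avoid undoing step 1.
4. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Blot and calculate (phospho-Ser72 / total Rab7A) / LRRK1 to correct for loading.
5. On your first run, include matched Triton-lysed cells plus recombinant and kinase-inactive controls, because the detergent effect has had little replication.
6. Use separate Triton lysates for cellular phospho-Rab7A blots. The gentler detergents extract approximately half as much Rab7A, so raw intensities are not interchangeable.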